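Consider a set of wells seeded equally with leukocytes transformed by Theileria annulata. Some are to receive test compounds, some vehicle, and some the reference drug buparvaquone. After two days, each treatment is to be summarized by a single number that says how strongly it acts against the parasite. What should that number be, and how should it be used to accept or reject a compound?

Let a well contain H host cells with an average of L parasite nuclei each. The total number of parasite nuclei is then P = H × L, and the effect we seek is a fall in L.

A viability signal is approximately k × H, where k is the signal per living cell. If k stays constant, dividing by the vehicle signal gives H(treated)/H(vehicle). L is absent from this expression, so viability tracks it only when a treatment lowers H as well.

Buparvaquone lowers both. MC2646 at 1 µM lowers L about as far while H increases normally for days. Its host ratio is therefore near one, just like that of an inert compound, and no amount of replication will separate them.

We must therefore obtain L = P/H directly, for every compound. Selecting wells by viability first would bring back the same error.

1. Treat for 48 hours with compounds at 10 µM, with vehicle, and with buparvaquone at 50 ng/mL.
2. Stain DNA with DAPI and parasite nuclei with anti-H3K18me1.
3. Count P and H in the same 30 fields per condition.
4. Calculate R = L(treated)/L(vehicle). A value reproducibly below one shows reduced load, without revealing whether the remaining parasites are alive.
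5. When revisiting a compound rejected on viability, score at least 50 cells per condition in each of three experiments.

The decisions follow from R and H. If neither the compound nor buparvaquone lowers R, the assay has not shown that it can detect a reduction and must be repeated. If only buparvaquone lowers it, report no reduction at that dose and time. If the compound lowers both R and H, examine its toxicity in uninfected cells. If it lowers R with both stains while H matches vehicle, keep it.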